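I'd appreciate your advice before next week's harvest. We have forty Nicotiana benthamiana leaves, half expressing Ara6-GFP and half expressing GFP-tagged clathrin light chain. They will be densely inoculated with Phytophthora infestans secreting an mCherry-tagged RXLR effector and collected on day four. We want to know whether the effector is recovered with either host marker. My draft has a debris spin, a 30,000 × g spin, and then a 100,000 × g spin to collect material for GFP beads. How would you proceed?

Effectors in this system co-purify with clathrin and Ara6 chiefly from the 30,000 × g pellet, and faintly at best from the one that follows. Your draft would put the poorer fraction on the beads. The likely explanation is slow uncoating in plants, which leaves clathrin on compartments bigger than a textbook coated vesicle.

Keep your spins, but build the experiment around the middle one. For each bait, prepare the extract without detergent, save the 30,000 × g pellet, resuspend it in detergent-free buffer and incubate it with anti-GFP beads. Give the 100,000 × g pellet its own tube of beads.

Next, run eluates representing the same mass of leaf. Record the mCherry signal and its ratio to captured GFP, and let those values decide which fraction you scale up. This check matters because few effectors have been examined and no fold advantage is established. Input blots and endosomal markers cannot replace it, as both fractions can be positive.

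Include an mCherry-tagged secreted protein that remains outside host cells, which should disappear on capture.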